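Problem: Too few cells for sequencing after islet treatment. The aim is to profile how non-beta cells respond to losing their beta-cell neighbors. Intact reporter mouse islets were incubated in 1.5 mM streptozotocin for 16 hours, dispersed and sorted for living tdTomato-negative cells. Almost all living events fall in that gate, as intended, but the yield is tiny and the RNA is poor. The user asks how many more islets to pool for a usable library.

Lower the dose and measure non-beta survival before pooling more islets. Overnight exposure to 1.5 mM can destroy nearly the whole islet, despite the drug's preference for GLUT2-bearing cells. A clean gate says nothing about how many cells were lost, and your library would describe rare survivors of general injury.

Expose batches of 70–100 rested islets to vehicle and to 0.5, 1.0 and 1.5 mM freshly prepared drug for 16 hours. Analyze the dispersed islets together with their medium, using a strong viability stain. Keep all dead cells in the total and leave them unassigned, because they lose tdTomato. Exclude debris.

For each type, calculate:

Survival = (living cells of that type / all cells) after treatment ÷ the same fraction in vehicle.

Confirm similar recovery with counting beads. Sequence from a dose that depletes beta cells while keeping non-beta survival close to one. Around 1 mM is a reasonable guess, though it has little independent support. If both populations shrink, reduce the dose again before sorting.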